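A small gap between guide and target can defeat one tool for erasing methyl marks from RNA. Other editors work when guided to a spot beside the mark, but this one seems to need its guide on top, possibly because it holds RNA weakly. Follow their spacing, and an editable site looks resistant.

Fossil prawns mislead too. Layered inner shell signals a carcass by a rule drawn from lobsters, yet prawns' shed shells can keep the layers, perhaps because less is resorbed. In each case a sound observation is misread through a key made for something else.

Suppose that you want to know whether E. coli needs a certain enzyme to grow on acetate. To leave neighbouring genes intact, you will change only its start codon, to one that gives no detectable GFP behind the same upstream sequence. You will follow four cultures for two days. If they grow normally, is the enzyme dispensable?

Here too the key was made elsewhere, and assumes that the new subject behaves like the old. GFP supplies the meaning of "off", as lobsters supply the meaning of "dead". If the enzyme is still being made, you could dismiss a protein that the cell depends on.

Start codons change strength and rank from gene to gene, and one that is silent on a reporter can give roughly a third of normal expression elsewhere. Growth alone therefore settles nothing. Inspect the gene for nearby in-frame starts, randomize its own start, and screen about 100 clones for enzyme activity on a permissive medium. Rebuild the lowest, measure how much protein remains, and only then test them on acetate.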